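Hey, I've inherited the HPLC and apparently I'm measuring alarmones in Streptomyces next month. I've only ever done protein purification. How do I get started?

Start by getting standards to separate, before you grow any cells. I'd use strong anion exchange with UV detection, which is the classic method for ppGpp and pppGpp and works much like a Q column. You'll also see ion-pair C18 methods, but there the ppGpp peak can split early in the column's life, probably from metal buildup, and may need regular EDTA washes. Order both standards now, plus ATP, GTP and GDP, and a 250 × 4.6 mm silica SAX column with a guard. Ask the previous user or service engineer to show you priming, purging and the autosampler.

Try a 40 minute gradient from 7 mM potassium phosphate, pH 4, to 0.5 M potassium phosphate with 0.5 M sodium sulfate, pH 5.4, at 1 mL/min. Detect at 254 nm and re-equilibrate for 15 minutes. Expect ppGpp after GTP, with pppGpp last. Retention shortens as the column ages, so confirm the peaks by spiking every 10 to 20 runs. Calibrate from about 1 to 100 µM with 50 µL injections. Filter the buffers, and always flush with water before shutdown or any organic solvent, because the salt crystallizes.

Next, practise the extraction, which is the harder part. Alarmone levels change within a minute, so skip the pelleting and washing you're used to. Vacuum filter 10 to 25 mL of culture and drop the filter straight into 5 mL of ice-cold 1 M formic acid, ideally within 20 seconds. Leave it on ice for 30 to 60 minutes with occasional vortexing, spin cold and freeze-dry the supernatant. Store it at −80°C, then dissolve in 200 µL of water and spin before injection. Warm acid destroys ppGpp. Normalize to dry weight from a parallel filter, since mycelial clumps make OD unreliable.

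For your pilot, sample an exponential culture before and 10 to 15 minutes after transfer to medium without amino acids. You should see ppGpp rise and GTP fall. Spike a duplicate at extraction to check recovery and peak position, and include a relA mutant if available. If the spike disappears, fix the extraction; if it survives but you see no native peak, use more biomass. Basal ppGpp and pppGpp may be too low for UV, in which case book an LC-MS facility.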